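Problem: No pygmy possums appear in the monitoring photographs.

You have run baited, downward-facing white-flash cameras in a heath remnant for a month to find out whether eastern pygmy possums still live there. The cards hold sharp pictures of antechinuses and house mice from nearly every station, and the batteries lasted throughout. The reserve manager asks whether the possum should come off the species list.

Likely causes: The possums may be gone, or they may seldom visit this kind of station. Pictures of mice cannot separate these explanations, because a working camera records only animals that approach it.

Remedy: Obtain pygmy possum records from the same setup at sites known to be occupied. If there are none, alternate cameras with live traps at such a site, removing camera bait while trapping. Divide independent possum events, separated by at least ten minutes, by working camera-nights to get p.

For your n camera-nights, calculate P = 1 − (1 − p)^n, the chance of recording a resident population at least once. Repeat with the Poisson confidence limits on the event count, remembering that sparse or patchy populations make P optimistic. If P is low, keep the species listed, report the survey as inconclusive alongside P, and return with whichever method detects possums better.

Caution: Research groups report mixed results, and cameras beat traps for many species. Check their performance for this possum before replacing them.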